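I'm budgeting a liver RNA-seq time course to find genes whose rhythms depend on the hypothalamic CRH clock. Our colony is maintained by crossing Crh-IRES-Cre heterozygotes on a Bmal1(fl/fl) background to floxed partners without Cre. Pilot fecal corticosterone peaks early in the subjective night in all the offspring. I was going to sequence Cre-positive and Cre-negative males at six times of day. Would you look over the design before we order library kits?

Hold the order, because your cross cannot produce the animals you need. Every Cre-positive pup has one copy, which leaves BMAL1 in paraventricular CRH neurons and spares the hormone rhythm. Matching liver profiles would tell you little.

Pair Cre-positive floxed males with Cre-positive floxed females. Use PCR for both Crh alleles to select Crh(Cre/Cre); Bmal1(fl/fl) offspring, about one in four.

Budget for Crh(Cre/Cre); Bmal1(+/+) livers alongside littermate controls, so expression changes caused by the knock-in aren't credited to Bmal1. Abnormal Cre-only animals would rule out this design.

The dosage requirement has limited support and isn't seen everywhere. Check it in a few colchicine-treated mice of each Cre dose by double-labeling CRH and BMAL1. Proceed once CRH neurons lack BMAL1 while their neighbors and the suprachiasmatic nucleus retain it.

Finally, profile each animal's fecal corticosterone in constant darkness before harvest. Knockout peaks can scatter by many hours, so a flat average for a hormone-responsive transcript may conceal rhythms in individual mice.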